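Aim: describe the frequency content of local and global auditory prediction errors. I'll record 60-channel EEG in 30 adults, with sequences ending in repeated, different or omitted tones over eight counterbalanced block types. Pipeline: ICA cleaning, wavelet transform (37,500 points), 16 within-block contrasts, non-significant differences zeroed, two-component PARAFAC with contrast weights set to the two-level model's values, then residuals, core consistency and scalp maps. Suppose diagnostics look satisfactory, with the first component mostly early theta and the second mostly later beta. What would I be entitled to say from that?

The decomposition responds to power differences that survive thresholding and vary across the 16 contrasts in the proportions specified by the model. Requesting two components guarantees two outputs, so the first concern is that the structure has been imposed. However, only the contrast weights are fixed, and nothing tells either component to be early, late, theta or beta. If the predicted patterns were absent, the likely outcome would be a negligible or duplicated component, incoherent maps or structured residuals. Satisfactory diagnostics and distinct profiles make pure imposition unlikely, although another model with similar weights could fit equally well.

Other activity could also contribute to those profiles. A changed tone recruits less adapted neurons, and an omission removes an evoked response, both of which affect early low-frequency power. Counterbalancing deals with tone identity, and a fixed acoustic difference would not follow weights that vary with block probabilities. Adaptation can partly follow them, so it remains a possible mechanism for the local effect, but it is a poor explanation for both components. Wavelet power also includes brief evoked responses, so theta content need not mean a sustained rhythm.

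Zeroing non-significant differences favours strong, consistent effects and could erase weak scalp gamma. It can trim the components' edges, but it is very unlikely to turn one shared response into early theta and later beta with different contrast patterns.

Taking the first and second components as the local and global terms, the supported statement is that the data are well described by the two-level model, with activity tracking local prediction error expressed mainly as earlier theta power differences and activity tracking global prediction error mainly as later beta differences. Those timings and frequencies are findings from the recordings, conditional on the model. They do not establish that the model is unique, that there are exactly two generators, or that other bands are uninvolved.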